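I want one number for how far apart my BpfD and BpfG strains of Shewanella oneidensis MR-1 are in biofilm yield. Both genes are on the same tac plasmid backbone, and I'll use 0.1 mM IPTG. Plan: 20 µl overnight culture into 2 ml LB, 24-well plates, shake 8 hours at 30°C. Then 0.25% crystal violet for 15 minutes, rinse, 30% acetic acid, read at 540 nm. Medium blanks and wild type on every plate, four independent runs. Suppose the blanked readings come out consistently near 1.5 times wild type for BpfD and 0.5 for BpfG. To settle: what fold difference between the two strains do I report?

The wild-type reference apparently has no empty vector, so plasmid carriage and induction could contribute to each strain's difference from it. However, the number you want compares BpfD directly with BpfG. They share the backbone, promoter, IPTG concentration and growth conditions, and the wild-type reading cancels when you divide one by the other. An empty-vector control would help assign each change from wild type to its protein, but it would not alter the measured ratio between these strains.

Report that the BpfD strain gives about threefold the crystal violet biofilm yield of the BpfG strain (1.5/0.5). Calculate the ratio within each run, then give the geometric mean of the four with its confidence interval.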